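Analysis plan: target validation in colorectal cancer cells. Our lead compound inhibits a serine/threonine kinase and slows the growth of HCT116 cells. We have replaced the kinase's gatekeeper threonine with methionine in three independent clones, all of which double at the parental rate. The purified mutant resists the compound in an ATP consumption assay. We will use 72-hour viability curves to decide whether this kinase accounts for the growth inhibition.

We will first measure drug-free phosphorylation of a separate substrate per unit of mutant and wild-type enzyme, because ATP consumption also counts autophosphorylation. Cells with a half-active kinase can grow normally, apparently by relying on a backup. If our lead also inhibits that backup, resistance could disappear or reverse.

We will therefore screen paralogs and coexpressed pathway kinases for inhibition, starting with those with small gatekeepers. Every line will receive full dilution series of the lead, a selective backup inhibitor, a backup-sparing target inhibitor that the mutant enzyme resists, and an unrelated drug.

For each, we will estimate R = EC50(mutant)/EC50(parent), with confidence intervals from log ratios across enough independent experiments to resolve 1.5-fold shifts.

R clearly above one for target inhibitors alone will support on-target action. Hypersensitivity confined to the lead and backup inhibitor will support compensation, leaving the parental mechanism unproven. R near one with a weakened enzyme will be reported as inconclusive. Because evidence for such compensation is limited, we will check ambiguous outcomes by measuring substrate phosphorylation in treated cells.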